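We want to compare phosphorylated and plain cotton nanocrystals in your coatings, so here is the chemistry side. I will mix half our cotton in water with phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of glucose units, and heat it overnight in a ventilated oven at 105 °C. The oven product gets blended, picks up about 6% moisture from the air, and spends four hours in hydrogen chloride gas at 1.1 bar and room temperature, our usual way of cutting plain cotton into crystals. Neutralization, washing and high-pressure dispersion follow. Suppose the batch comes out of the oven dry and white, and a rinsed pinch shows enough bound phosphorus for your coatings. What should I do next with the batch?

A dry, white product argues against charring, and the rinsed pinch tells us that phosphorylation worked. But the pinch was rinsed and the batch was not, so we need to consider what else would enter the gas reactor. For every 162 grams of cotton, we added about 282 grams of urea, 49 of phosphoric acid and 60 of monosodium phosphate. That mixture is only about 30 percent cellulose. Some urea decomposes overnight, but 105 °C is well below its melting point of 133 °C, and much of it probably remains.

That matters because of how the gas cuts plain cotton. Hydrogen chloride dissolves in the thin layer of moisture on the fibers, making very concentrated acid that hydrolyzes the disordered regions. Urea is a weak base, readily protonated at that acidity, and the phosphate salts consume acid too. At 6 percent moisture we have roughly two moles of water per glucose unit, against as much as 4.7 of urea. That urea could bind up to 170 grams of hydrogen chloride, about the weight of the cotton itself. Even with gas continually supplied, we risk a warm, sticky salt mass that weakens the acid and obstructs penetration, leaving fibers too long to disperse into crystals after four hours.

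Would washing first cost us the phosphorus? It is covalently bound and has already survived a rinse, so that seems unlikely. The acid could cleave some later, but phosphate monoesters generally withstand cold acid better than glycosidic bonds do. Their counterions will consume a little gas, though far less than the leftover reagents would.

I am fairly confident that the unwashed batch would hydrolyze poorly, so we should wash it next with deionized water until the rinse conductivity is low and steady, then dry it and bring it back to about 6 percent moisture. Before gassing it all, we should treat a small portion and confirm that it yields nanocrystals.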